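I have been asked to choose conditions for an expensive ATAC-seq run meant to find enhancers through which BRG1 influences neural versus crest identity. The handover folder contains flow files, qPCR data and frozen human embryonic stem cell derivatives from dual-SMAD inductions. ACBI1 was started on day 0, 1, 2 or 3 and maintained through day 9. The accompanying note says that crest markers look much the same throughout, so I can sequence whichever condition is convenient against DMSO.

Flat marker profiles like these can arise when every treatment begins too late. All these cultures met the induction signal with BRG1 intact. Even rapid degradation may leave a few hours of activity, or chromatin may change only after a delay, and it is not known which matters. Sequencing these samples could reveal BRG1-dependent sites while missing those responsible for the fate switch. I first need cultures in which that switch occurs.

1. I will give 0.5 µM ACBI1 or DMSO for 24 hours in pluripotency medium, then confirm in parallel wells that BRG1 is gone while OCT4 and NANOG remain. This is the essential change.
2. I will replate on Matrigel at 200,000 single cells/cm² in induction medium with 10 µM Y-27632 and compound, renewing treatment daily to day 9.
3. Beside that reference, I will repeat the four later starts with a fixed endpoint. A separate set will share the day −1 start and stop on days 0, 1, 2 and 3, with BRG1 recovery checked a day later.
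4. I will bank cells at induction and over the following three days. On days 6 and 9, sister wells will provide PAX3 and MSX1 levels and the NGFR-positive, SOX2/PAX6 double-negative fraction.
5. I will submit banked cells from the shortest exposure that matches the reference for crest, together with time-matched vehicle and day 0 start samples. The latter should help separate general effects of degradation from those accompanying the fate change.

I expect to need treatment from day −1 to about day 2. Choosing by qPCR alone could make me stop too soon, because dorsal transcripts respond to briefer exposure than crest formation does. That expectation comes from a single line and protocol, so my pilot decides. Before attributing enhancers to BRG1, I also need SMARCA4 knockdown started 72 hours ahead of induction, since the compound degrades PBRM1 and SMARCA2 too.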